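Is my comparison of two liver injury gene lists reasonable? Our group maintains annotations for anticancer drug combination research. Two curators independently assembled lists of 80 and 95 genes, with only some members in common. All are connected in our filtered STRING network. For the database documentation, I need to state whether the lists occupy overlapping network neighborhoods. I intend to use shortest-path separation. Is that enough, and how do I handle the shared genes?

**Best answer:** A quick count of shared genes could make the lists look unrelated even if their members are direct neighbors. Separation captures that relationship, and it is enough for your purpose.

There is a reason for caution elsewhere in combination research. When drug pairs are ranked by the distance from their targets to toxicity genes, synergistic pairs with no warnings tend to come out closer than antagonistic, flagged ones. They are closer to disease genes too, so the distance is a poor guide to risk, and propagation followed by enrichment is more informative. Your calculation contains no drug targets and ranks no treatments. Network overlap is itself the thing you want to describe.

Start by converting both lists to the same identifiers and removing duplicates within each. Keep the shared genes in both lists, because deleting them would erase real overlap. Use one unweighted network throughout.

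Next, take each gene in the first list and find the shortest path to any other gene in that list. The mean of those 80 lengths is d_AA. The same operation on the second list gives d_BB. Never let a gene count as its own neighbor here.

Now find each gene's distance to the closest gene in the other list, working in both directions. Shared genes contribute zero at this stage. The mean of these 175 lengths is d_AB.

Finally, compute s = d_AB − (d_AA + d_BB)/2. Below zero, the lists intermingle, and above zero, they tend to occupy distinct regions. To judge whether the overlap exceeds chance, draw many random lists matched for size and degree and count how often their separation is at least as low as yours.

Put the score, the random comparison, the shared gene count, the STRING release, and the edge threshold in your documentation. You can read the result in the usual way.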